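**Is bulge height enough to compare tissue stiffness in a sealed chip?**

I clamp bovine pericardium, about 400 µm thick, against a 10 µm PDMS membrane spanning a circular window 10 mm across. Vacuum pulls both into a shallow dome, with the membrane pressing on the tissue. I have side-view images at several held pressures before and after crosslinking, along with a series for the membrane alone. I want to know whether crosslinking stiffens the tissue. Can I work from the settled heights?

**Best answer**

Yes. Settled deformation becomes uninformative when a soft epithelium sits on a much stiffer PDMS structure. In that case, timing the recoil against a cell-free device can reveal the cells through their damping, though labs report mixed results and you would have to verify it on your own rig.

Your sample is a dense collagen sheet forty times thicker than its backing. Once taut, it carries nearly all the load, so height responds directly to the property you want.

1. Confirm that height had stopped changing at each pressure and that the tissue did not slip in the clamp. Use the same hydration, temperature and preconditioning cycles for all runs.
2. Measure dome height h and window radius a. Treating the dome as a spherical cap, calculate its radius of curvature, R = (a² + h²)/(2h).
3. Calculate tension per unit length, T = PR/2, where P is the pressure difference.
4. Calculate average strain from the arc length, ε = (R/a)·arcsin(a/R) − 1.
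5. Process the membrane-only images the same way and subtract that tension at matching strain. The correction should be small, which also checks that the tissue dominates.
6. Divide the remaining tension by tissue thickness to estimate stress. Measure thickness in both conditions, since treatment can alter it.
7. Compare stress–strain slopes over the same strain interval, pairing each specimen with itself. Judge the change against repeat loadings and variation among specimens.

Pericardium stiffens as it stretches and has preferred fiber directions, so state the interval and call the slope an apparent biaxial stiffness. These formulas also neglect bending, so avoid the smallest deflections, where height is comparable to thickness. A consistently steeper curve after crosslinking means the tissue has stiffened, and your still images are enough to show it.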